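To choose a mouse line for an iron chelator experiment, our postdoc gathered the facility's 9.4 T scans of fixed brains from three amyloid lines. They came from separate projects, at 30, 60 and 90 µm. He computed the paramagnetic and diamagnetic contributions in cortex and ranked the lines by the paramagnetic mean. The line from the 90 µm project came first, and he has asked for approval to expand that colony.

The breeding decision should wait, because the winning line had the protocol most likely to flatter it. One might think its large voxels would cancel opposing sources and make its lead conservative. In this kind of cortex, however, DECOMPOSE-QSM returns more paramagnetic susceptibility and less diamagnetic magnitude at 90 µm than at 30 µm. He could be choosing a line with no extra iron to chelate.

He should rebuild the ranking at a common 90 µm. That means denoising the complex data, cropping the finer scans in k-space without altering their fields of view, and redoing phase unwrapping, background removal, per-echo inversion and separation. Kernels must span the same physical distance each time. Blurring his current maps would bypass the stages where bias enters.

Support for this effect comes from little material, so he should also follow both components through 30, 45, 60 and 90 µm in the finest scans, masking vessels and artifacts. Approval is reasonable if the line still leads after matching and tissue staining, including ferritin, supports the iron interpretation.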